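Pentobarbital euthanasia is meant to provide rat arteries undamaged for study. One brand, however, can silence their response to flow while another spares it, possibly through different additives. The tissue still passes its usual viability test.

Powders sold as the seaweed polymer fucoidan can also pass a routine test, showing carbohydrate bands in the infrared even when fucoidan is absent. Both checks overlook a difference between sources that governs the outcome.

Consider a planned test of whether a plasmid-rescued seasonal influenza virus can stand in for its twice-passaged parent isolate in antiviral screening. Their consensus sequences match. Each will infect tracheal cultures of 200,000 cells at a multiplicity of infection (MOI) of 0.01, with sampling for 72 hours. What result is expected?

These materials also come by separate routes, and passing the same checks need not make them equivalent. Sequence and titer, like viability and infrared bands, leave things unseen. An isolate can underperform its rescued counterpart at higher doses while matching it at 0.001, probably because its stock carries defective interfering particles. Even 0.01 is not reliably below this effect, so a faithful substitute might be rejected for growing too well.

Test both at 0.001, 0.01 and 0.1, which here means 200, 2,000 and 20,000 infectious units, with three inserts each. Make the lowest dose primary and confirm that it infects every insert. Agreement there, with an isolate deficit only above it, indicates a probable stock artifact. Check a separately prepared isolate stock before rejecting the substitute.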